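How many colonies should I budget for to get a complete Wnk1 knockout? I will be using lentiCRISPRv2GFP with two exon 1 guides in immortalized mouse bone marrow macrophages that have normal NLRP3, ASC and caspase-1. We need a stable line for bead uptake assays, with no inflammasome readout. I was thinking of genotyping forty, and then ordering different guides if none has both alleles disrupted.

Forty clones without a null would look like a guide failure, and you could end up replacing good guides only to get the same outcome. In these macrophages, an intact NLRP3 inflammasome prevents recovery of Wnk1 nulls by editing and cloning. Nor would that result show that macrophages can never grow without WNK1, because null clones do grow from parents lacking NLRP3, ASC or caspase-1.

Borrow one of those deficient lines, or make and verify one first. Check that it takes up your beads well enough for the assay. Introduce your existing constructs, collect the green cells by sorting, and grow single-cell clones. Around 20 percent should be null, so 18 to 36 clones is a reasonable budget. Accept a clone only when sequencing shows both alleles disrupted and an immunoblot shows no WNK1.

Use the deficient parent carrying a control guide as your uptake reference, since it shares the inflammasome defect. Keep your guides, and put the money toward the new parent line.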